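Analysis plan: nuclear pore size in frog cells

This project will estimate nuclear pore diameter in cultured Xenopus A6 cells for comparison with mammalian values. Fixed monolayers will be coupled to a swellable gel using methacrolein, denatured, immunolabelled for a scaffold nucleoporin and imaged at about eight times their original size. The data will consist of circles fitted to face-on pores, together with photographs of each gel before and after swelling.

The photographs alone cannot set the scale, because a compact assembly may expand less than its surroundings. Prolonged methacrolein treatment does this to centrioles, which reach only about fivefold in an eightfold gel after several hours and are noticeably undersized by 20 minutes. A similar shortfall in pores could pass for a species difference.

Our default is therefore 7–10 minutes of anchoring in 0.1% (v/v) methacrolein at 37 °C, washed out promptly with PBS ahead of polymerization. That interval derives from limited work on centrioles, so we will recalibrate it as follows.

1. We will anchor sister coverslips of a reference cell line, whose pore diameter is independently known for our marker, for 3, 7, 10 or 20 minutes.
2. For each time, we will measure about 20 pores and calculate local expansion as expanded diameter divided by native diameter.
3. We will select the time at which local and gel expansion agree, even if another gives larger rings. If none agrees, we will vary denaturation next.

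Frog samples will receive the selected treatment, and their sizes will remain provisional until independently confirmed.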